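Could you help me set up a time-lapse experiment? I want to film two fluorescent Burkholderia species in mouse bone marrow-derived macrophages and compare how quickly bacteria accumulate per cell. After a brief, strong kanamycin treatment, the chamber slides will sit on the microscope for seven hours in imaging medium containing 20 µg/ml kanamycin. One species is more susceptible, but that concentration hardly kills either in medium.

Your imaging medium keeps kanamycin on throughout the film. In colony counts from these macrophages, that exposure reduces recovery of two Burkholderia species and makes the more susceptible seem the worse survivor, despite barely killing in medium. Without it, they multiply similarly. Your fluorescence comparison could inherit that bias.

Keep the brief kill, rinse the chambers thoroughly, and fill them with antibiotic-free imaging medium. Plate supernatant from parallel chambers during the run to watch for outside growth. Take your accumulation rates from the drug-free films.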